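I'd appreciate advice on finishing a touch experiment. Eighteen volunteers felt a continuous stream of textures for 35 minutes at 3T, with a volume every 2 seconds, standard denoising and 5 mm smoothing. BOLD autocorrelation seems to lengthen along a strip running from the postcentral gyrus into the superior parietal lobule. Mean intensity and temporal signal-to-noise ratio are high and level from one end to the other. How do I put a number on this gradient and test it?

Fit decay time against position and test the slope across volunteers.

Gradients like this become suspect when they run into an area of dropout, as on the underside of the frontal lobe. There, weak signal can carry slow noise that stretches autocorrelation. Not every lab sees this, so plot decay against signal quality if you ever extend the map that far. Along your strip, signal quality is high and constant, which rules out dropout as the source of the trend.

Start with each voxel's autocorrelation over roughly 100 seconds, adding lags if it has not settled. Model it as a·exp(−bt) + c and record the 0.1 crossing, ln[a/(0.1 − c)]/b. Mark any voxel with c ≥ 0.1, since it has no crossing. Divide the strip into equal distance bins, take the median in each, and fit one slope per volunteer. Test those slopes against zero and confirm the sign at another threshold. A reliable positive slope supports your reading that BOLD timescales lengthen toward superior parietal cortex.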